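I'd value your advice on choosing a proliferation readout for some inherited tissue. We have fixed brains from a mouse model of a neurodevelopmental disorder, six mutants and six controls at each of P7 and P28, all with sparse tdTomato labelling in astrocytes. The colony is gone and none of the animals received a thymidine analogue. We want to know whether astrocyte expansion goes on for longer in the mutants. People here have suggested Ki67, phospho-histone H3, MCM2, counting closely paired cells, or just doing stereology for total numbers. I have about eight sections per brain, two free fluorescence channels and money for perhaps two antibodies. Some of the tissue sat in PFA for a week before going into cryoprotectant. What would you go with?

I'd buy Ki67 and Sox9. Ki67 tells you whether astrocytes are still cycling, while Sox9 lets you count the whole population, since sparse tdTomato will give you too few cells to catch rare divisions. Rabbit anti-Ki67 and goat anti-Sox9 make a convenient pair.

The main limitation is your ages. Both genotypes should be proliferating at P7, and controls will have essentially finished by P28. Cycling astrocytes in P28 mutants would support prolonged expansion, but a negative result would miss an extension that ended at, say, P18. So also estimate Sox9 cell numbers in the same sections. A larger rise from P7 to P28 in mutants would suggest extra expansion, though it couldn't separate longer division from faster division or better survival.

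Pilot on one spare section from each fixation group, because a week in PFA can weaken Ki67 badly. Try citrate at pH 6 for 20 to 30 minutes at 80 to 95°C, using the subventricular zone as an internal positive control. Heat can destroy tdTomato fluorescence, so image it beforehand if you need it. Check too that long fixation isn't concentrated in one genotype.

Then stain about six evenly spaced, matched sections per brain, mixing genotypes in each batch. Score blind in z-stacks, aiming for at least a thousand Sox9 nuclei per P28 animal, and treat the mouse as your replicate. Use an optical fractionator if the sections are a systematic series through the region. Otherwise report density alongside cortical thickness, since growth alone changes density. Stay clear of germinal zones, where progenitors also express Sox9, and look for hypertrophic tdTomato cells, since late division could be reactive.

MCM2 is my fallback if Ki67 fails, although it also marks cells that are merely licensed to divide. Phospho-histone H3 catches too few cells for eight sections. Pairs cost nothing to count, but they depend on labelling density and can't date a division. Sister astrocytes separate less as the cortex matures, and some seem to stay side by side, so pairs can remain common after proliferation ends. An excess in mutants could simply mean poorer separation, so use pairs only to describe arrangement.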